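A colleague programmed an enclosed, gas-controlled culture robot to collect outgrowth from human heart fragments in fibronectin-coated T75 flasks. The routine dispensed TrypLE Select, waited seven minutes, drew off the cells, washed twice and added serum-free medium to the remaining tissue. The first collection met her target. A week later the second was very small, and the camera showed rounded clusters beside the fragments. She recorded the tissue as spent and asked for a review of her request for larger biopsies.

Add a fibronectin recoat to the routine after every collection. Once the enzyme has been washed out, have the robot cover the growth surface and fragments with 10 µg/mL fibronectin in saline, about 7 mL per T75. Hold for 30 minutes at 37°C, aspirate, and dispense complete serum-free medium. If that pause is hard to schedule, put 10 µg/mL fibronectin in the fresh medium instead.

The existing program assumes that the original coating survives harvesting. Seven minutes of TrypLE may be enough to remove it, and washing twice puts nothing back. Without serum proteins to attach to, emerging cells can gather into just the kind of clusters the camera recorded. Larger biopsies would face the same surface.

This explanation is plausible but not firmly established, and it needs checking on this robot. Look for renewed spreading, and run mass-matched flasks from several donors with the old routine and each fibronectin option. Compare viable yield per milligram and second-to-first harvest ratios before concluding that more tissue is needed.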